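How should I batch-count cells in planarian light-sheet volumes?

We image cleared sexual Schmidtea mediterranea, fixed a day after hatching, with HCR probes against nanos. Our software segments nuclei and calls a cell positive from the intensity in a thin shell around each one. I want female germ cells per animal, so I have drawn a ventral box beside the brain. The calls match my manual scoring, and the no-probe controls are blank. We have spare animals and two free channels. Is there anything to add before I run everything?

Best answer: Put piwi-1 in one of those channels. Your software may be finding nanos perfectly, but expect only about two in five of the cells it finds in that box to express piwi-1 too. The others are probably somatic, making your output about 2.5 times too high. They contain real nanos transcripts, so neither blank controls nor manual agreement will reveal this, whichever microscope you use.

Threshold the channels independently and require both signals in the shell around the same nucleus. Inspect some calls in single planes, because neoblasts also express piwi-1 and a neighbor's signal can spill into the shell. Export double positives per animal, with nanos-only cells in a separate column.

Before rejecting cells, verify that neoblasts stain clearly at that depth and that nearly all dorsolateral nanos-positive cells pass your piwi-1 threshold. Do not use klf4l as the gate, since it misses almost half the female germ cells.

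For volumes already collected, multiplying by 0.4 gives a provisional estimate. That factor has limited support, so replace it with the fraction from your own double-stained animals.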